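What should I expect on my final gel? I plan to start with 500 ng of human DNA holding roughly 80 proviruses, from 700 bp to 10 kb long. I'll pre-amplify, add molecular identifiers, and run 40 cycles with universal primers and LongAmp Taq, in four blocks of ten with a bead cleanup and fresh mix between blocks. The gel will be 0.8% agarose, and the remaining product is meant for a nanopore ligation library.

Best answer: You have competitors of unequal size going through many repetitions, which invites a compound-interest calculation. Such sums turn a modest assumed edge into a landslide. But they are only as good as the assumed rates, and a process that keeps being stopped and restarted need not have the rates you would guess for an unbroken one.

If you gave your short proviruses a gain of 1.9 per cycle and your long ones 1.5, you would predict a ratio of about 10,000 to one, and a gel with nothing near the top. You might then abandon a workable protocol, or size-select material that you can't afford to lose. That prediction overlooks your blocks. Renewing the reagents and clearing out primer artifacts probably keeps the long molecules going, though the mechanism hasn't been pinned down.

Expect multiple bands across the range, including full length, and enough DNA for ligation. The evidence for this schedule is limited, so keep to its details. Extend for ten minutes at 65°C, clean each block with 1.0× beads, elute in 30 µl, and seed the next block with 10 µl. Brightness reflects mass, so don't read the bands as copy numbers. Run the mixture whole, and consider size selection only if the upper bands fail to appear.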